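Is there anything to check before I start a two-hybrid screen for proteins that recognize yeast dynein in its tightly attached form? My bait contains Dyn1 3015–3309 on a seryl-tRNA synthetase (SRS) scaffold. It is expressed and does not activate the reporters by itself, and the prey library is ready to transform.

Replace the bait first. Those boundaries make the stalk behave as the weak 89:82 register, so even a well-expressed bait can miss the partners you want. Graft Dyn1 3097–3220 between 23 residues of SRS's outgoing helix and 29 of its return helix, without flexible linkers. Check that the purified graft binds microtubules with a Kd around 1 µM. Stalk-binding partners need 3019–3309 cross-linked through K3077C/A3250C, which is best tested in non-reducing buffer because the cell's interior disfavors disulfides. The graft's conformation is inferred from affinity, so confirm hits with the whole motor domain.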